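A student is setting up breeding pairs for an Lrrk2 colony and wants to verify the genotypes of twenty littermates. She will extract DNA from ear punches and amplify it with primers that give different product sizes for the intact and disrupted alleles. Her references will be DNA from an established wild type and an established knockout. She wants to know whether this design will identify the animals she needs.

**1. When do wild-type mice make a poor positive reference for Lrrk2?**

They do so in intracellular flow cytometry of spleen cells with conjugated c41-2. The antibody recognizes mouse Lrrk2, but there is too little in those cells to lift them above knockout background. For that measurement, one can use WT-Lrrk2 BAC mice, subtract the matching knockout fluorescence and describe the results as overexpression.

**2. Does the same difficulty affect this student?**

No. She is amplifying DNA, and a wild-type cell carries two intact alleles however little protein it makes. An established wild type is exactly the reference she needs, and an overexpressing animal would add nothing.

**3. How should she proceed?**

She should amplify the littermates beside both references and a water blank. The intact product alone indicates a wild type, the disrupted product alone a knockout, and both together a heterozygote. A sample with neither product needs repeating. She should run the PCR as designed and choose her breeding pairs from those calls.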